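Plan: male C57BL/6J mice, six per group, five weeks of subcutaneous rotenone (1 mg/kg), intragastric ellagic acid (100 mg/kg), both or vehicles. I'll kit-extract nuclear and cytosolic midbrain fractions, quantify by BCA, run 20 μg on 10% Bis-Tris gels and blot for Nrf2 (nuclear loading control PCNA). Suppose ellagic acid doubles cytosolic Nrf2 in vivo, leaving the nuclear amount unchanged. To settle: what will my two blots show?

Each lane contains 20 µg of its own fraction, so band intensity reports Nrf2 per unit of protein in that fraction. Nrf2 is far too scarce for its doubling to alter the BCA result or saturate the membrane. With an unsaturated exposure, twice the cytosolic amount should give about twice the signal.

Cytosolic carryover could make the nuclear band rise too. As a rough estimate, suppose 2 µg of the nuclear load is cytosolic protein. If both fractions initially contain equal Nrf2 per microgram, doubling the cytosolic level raises the nuclear signal by only 10%. A misleading 50% rise would require half the baseline nuclear band to come from contamination. That means either a badly failed separation or cytosol about nine times richer in Nrf2 per microgram. Neither is likely with a washed pellet and a protein that Keap1 continually targets for destruction in the cytosol. Probing both fractions for a cytosolic marker such as LDH would show the actual carryover.

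Nrf2 also turns over quickly, with a basal half-life of roughly 20 minutes, compared with a few minutes for dissection and an hour or so for extraction. However, that rate applies to warm, living cells. Prompt chilling and protease inhibitors slow degradation greatly, and similar proportional losses across groups preserve the ratio.

The cytosolic blot should therefore show an approximately twofold stronger Nrf2 band with ellagic acid than in the matched group without it, while the nuclear blot should show essentially no change, at most a slight rise from carryover. The band to quantify usually runs near 95 to 110 kDa. PCNA should be similar between those lanes, although it may be faint in adult midbrain and is worth confirming against total protein. The result would indicate more cytosolic Nrf2 without increased nuclear accumulation.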